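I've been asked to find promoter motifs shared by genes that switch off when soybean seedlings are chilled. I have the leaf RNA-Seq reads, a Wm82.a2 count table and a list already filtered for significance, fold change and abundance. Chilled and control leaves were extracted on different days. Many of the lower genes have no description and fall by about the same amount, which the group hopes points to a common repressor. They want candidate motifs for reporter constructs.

Undescribed genes falling by the same amount could all be measuring one thing. Dozens of Wm82.a2 models are really ribosomal DNA (rDNA), so less leftover rRNA in the chilled samples would send them through every filter together. They could be a quarter to a third of my input. Since rDNA is repeated, their supposed promoters may be nearly identical and yield convincing motifs unrelated to cold. I have to settle the list first.

I'll compare all transcripts with nuclear and organellar rRNAs, flag matches of about 90% identity over 100 bases, and inspect borderline cases. Descriptions are too unreliable for this. Ribosomal protein genes yield true messages and stay in, under their own label.

Next I'll get each library's rRNA fraction, f, by dividing rRNA-matching reads by all reads, with no read counted twice. I'll plot it by temperature and extraction day. If rRNA explains the shared drop, the flagged models' fold change after normalization to mRNA should approximate chilled f/(1−f) divided by control f/(1−f).

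Then I'll drop those models, keep one entry per locus, and repeat normalization and testing. RPKM becomes 10^9 × count / (length in bases × mapped non-rRNA reads), and the abundance cutoff applies to the higher group's mean. The group gets the higher and lower totals both with and without rDNA. I'll also examine survivors that follow f within a treatment, in case they are missed copies or products of library preparation.

Only then will I extract promoters, leaving rDNA out of both the target and background sets.

The evidence for this problem is narrow and the fix hasn't been benchmarked, so I'll search the original list too and see which motifs depend on the flagged models. Extraction day is confounded with chilling here. Deciding whether cold really alters rRNA would take a separate assay on unselected RNA, extracted in mixed batches.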